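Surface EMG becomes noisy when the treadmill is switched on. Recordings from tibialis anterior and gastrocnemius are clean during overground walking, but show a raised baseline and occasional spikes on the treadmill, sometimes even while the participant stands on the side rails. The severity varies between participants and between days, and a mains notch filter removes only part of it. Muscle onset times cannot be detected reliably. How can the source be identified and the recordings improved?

The likeliest source is interference from the treadmill's motor drive, made worse by variable electrode contact. Record a participant standing on the rails with the treadmill unplugged, powered but stationary, then running.

- Noise appearing with power or motor speed suggests the drive or earthing. Have the treadmill's earth checked (never disconnect it), and run the EMG on batteries or a separate circuit, away from the motor.
- Irregular spikes with belt movement, worse on dry days, suggest static. Service the belt and try different shoes.
- Noise confined to certain channels suggests poor contact. Shave, abrade and clean the skin, and replace electrodes, including the reference.
- Spikes at heel strike suggest cable movement, so tape the leads down.

Then band-pass at 20 to 450 Hz and detect onsets with the Teager-Kaiser operator, requiring about 25 ms above threshold. If noise persists, borrow wireless preamplified sensors.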